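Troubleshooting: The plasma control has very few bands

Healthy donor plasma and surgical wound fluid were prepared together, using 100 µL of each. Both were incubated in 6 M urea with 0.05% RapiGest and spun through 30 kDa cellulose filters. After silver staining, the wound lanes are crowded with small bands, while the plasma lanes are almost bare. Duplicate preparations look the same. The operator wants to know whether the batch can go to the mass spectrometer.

Send the batch on. A sparse lane calls for re-extraction when the sample was filtered in urea alone, which recovers peptides poorly. These samples already contained RapiGest before the spin, so that cause does not apply. Healthy plasma normally yields several times fewer peptides than wound fluid, and the crowded wound lanes show that preparation and staining worked. Acidify 80 µL of each filtrate with 5 µL of 10% formic acid, desalt on StageTips and run undigested LC-MS/MS, keeping the plasma as your comparator.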